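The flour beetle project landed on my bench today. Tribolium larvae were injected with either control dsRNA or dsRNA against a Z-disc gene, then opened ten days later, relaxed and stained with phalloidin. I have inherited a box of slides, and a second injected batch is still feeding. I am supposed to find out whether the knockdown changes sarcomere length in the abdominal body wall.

I could average each treatment, but equal age does not guarantee equal growth. Fly sarcomeres lengthen with body size even within an instar, so stunting might pass for a muscle defect. The fly evidence differs between labs, and I cannot assume it transfers to beetles.

The old slides will therefore be my pilot. I will pick one recognisable longitudinal muscle and plot sarcomere length against whole-fibre length by treatment. Slope times the gap in mean fibre length gives my likely bias.

Then I will lock in an overlapping fibre-length window. Fly workers have used 400–500 µm, but I need beetle limits. From batch two I will take similar-sized larvae plus spares, pin them identically, and compare per-animal means inside the window, counting exclusions and checking that fibre lengths balance.

I should weigh and film them first. If knockdown itself shortens fibres, I will need mass and both matched and unmatched results. Shape and movement deserve notes too, because in flies Tubby shortens sarcomeres while reduced contraction can lengthen them.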